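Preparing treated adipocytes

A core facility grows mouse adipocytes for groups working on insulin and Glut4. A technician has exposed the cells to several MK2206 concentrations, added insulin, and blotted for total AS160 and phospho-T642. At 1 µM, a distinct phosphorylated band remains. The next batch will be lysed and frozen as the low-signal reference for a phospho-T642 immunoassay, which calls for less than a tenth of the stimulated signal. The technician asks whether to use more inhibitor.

A lingering band can mislead when it stands in for a cellular function. MK2206 may fully suppress Glut4 translocation while leaving considerable T642 phosphorylation. A dose intended to stop trafficking is therefore selected by measuring surface Glut4 and verified by rescue with resistant Akt2-W80A. Laboratories differ on this separation, and anyone studying trafficking should look for it in their own cultures.

The facility's product, however, is a lysate specified by its phospho-T642 content. The blot measures exactly that property, so ordinary titration is appropriate, and the technician should increase the dose if the band exceeds the specification.

Load samples within the linear detection range, subtract background, and normalize each phospho-T642 signal to total AS160. Express the result as a proportion of the value from cells given insulin and vehicle. Select a concentration that reproducibly brings this proportion below 0.1. Prepare the batch with phosphatase and protease inhibitors in the lysis buffer, and verify one thawed aliquot in the immunoassay. Neither a trafficking reporter nor a rescue construct is required.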